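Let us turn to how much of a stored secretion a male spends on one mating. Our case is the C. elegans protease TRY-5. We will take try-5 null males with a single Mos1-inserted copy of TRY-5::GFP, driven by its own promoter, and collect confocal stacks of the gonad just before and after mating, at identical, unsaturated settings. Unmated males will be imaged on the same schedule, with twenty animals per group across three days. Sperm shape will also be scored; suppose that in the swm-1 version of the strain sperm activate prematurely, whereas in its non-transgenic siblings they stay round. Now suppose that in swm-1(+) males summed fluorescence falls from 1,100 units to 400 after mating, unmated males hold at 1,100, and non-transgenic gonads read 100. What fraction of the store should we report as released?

The calculation depends on fluorescence faithfully representing the stored protease. A GFP tag could impair folding or secretion, leaving protein behind that would normally be released. The sperm phenotype argues against a serious defect. In a try-5 null, the fusion is the only source of TRY-5, and it restores premature activation in swm-1 males while their non-transgenic siblings keep round sperm. The fusion therefore reaches its target and works. Rescue does not prove identical release kinetics, but with a single copy under its own promoter and a large loss upon mating, substantial misrepresentation is unlikely.

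Bleaching could also mimic release, but it would have to remove much of the signal between two stacks. Unmated males imaged on the same schedule lose none. Resynthesis could hide some release, although little new fluorescent protein should accumulate when imaging follows mating promptly.

Subtracting the 100 units of gonad background gives a store of 1,000 units before mating and 300 afterwards. The fraction released is therefore 700/1,000, and the figure to report is about 70% of the stored TRY-5::GFP per mating, with no bleaching correction needed.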